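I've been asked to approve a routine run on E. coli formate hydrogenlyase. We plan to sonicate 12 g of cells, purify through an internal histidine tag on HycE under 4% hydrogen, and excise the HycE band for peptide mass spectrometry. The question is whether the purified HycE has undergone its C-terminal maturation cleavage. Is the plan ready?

Whenever I pull an assembly out by one member, the less secure members can wash away and seem never to have been there. That is a real prospect here. Purification under hydrogen spares hydrogenase activity but leaves hardly any FdhF, so a study of FdhF contacts would belong in air, despite the damage to the nickel-iron site.

To spoil my answer, though, the loss would have to change what I measure. Maturation cleavage is a covalent change in HycE itself, and FdhF's departure can neither make nor undo it. I'll approve the run unchanged, purify in the chamber, and search the spectra for the mature and precursor C-terminal peptides, choosing a protease that doesn't cut after arginine, where maturation itself cleaves.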